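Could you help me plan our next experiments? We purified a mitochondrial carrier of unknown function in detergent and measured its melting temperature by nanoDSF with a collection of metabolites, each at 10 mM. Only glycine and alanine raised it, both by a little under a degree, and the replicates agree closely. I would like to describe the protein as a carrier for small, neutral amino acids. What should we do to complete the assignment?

Your only hits are glycine and alanine, and both shifts are below a degree. At just 10 mM, these compounds can add roughly 0.5–1°C to the melting temperature of carriers that transport something else. Close replicates show that the effect is real, but similar molecules can share a nonspecific effect, and they can lead any library that lacks the true substrate.

Purify several carriers with unrelated substrates, such as the phosphate, ADP/ATP and oxoglutarate carriers. Melt them alongside yours with each hit at 10 and 50 mM, matching buffer, detergent and lipid where possible. For each protein, calculate ΔTm = Tm(with compound) − Tm(without compound), taking errors from independent preparations. Compare proteins at each concentration, since nonspecific shifts can also grow with dose.

If a compound stabilizes only your carrier, or does so far more than the others, test transport in liposomes. If all respond similarly, report no convincing candidate and widen the library. This effect is documented in only a few carriers, so let your controls establish its size in your conditions.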